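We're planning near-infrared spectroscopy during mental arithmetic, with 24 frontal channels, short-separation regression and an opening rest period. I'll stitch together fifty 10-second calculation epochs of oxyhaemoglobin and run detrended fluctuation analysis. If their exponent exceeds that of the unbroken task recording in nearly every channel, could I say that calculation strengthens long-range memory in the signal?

Stitching would be part of your contrast, along with calculation. A scaling estimate summarises relationships between time points, and removing the intervals between epochs rewrites some of those relationships.

In fMRI, this operation generally pushes task exponents up towards those of segmented rest, perhaps by changing the trial rhythm. Your signal is also haemodynamic and trial-driven, so I suspect a similar rise, though I can't promise one. It could pass for an arithmetic effect across the whole array.

You couldn't make that claim, and 10-second epochs can't establish long-range memory anyway. Treat the exponent as a short-scale index for comparing similarly stitched data. Join fifty shuffled 10-second pieces of rest, and fifty from another trial phase if available. Fit common scales, and check whether any other stitched trial phase also exceeds the unbroken task value, which would point to processing. Then compare calculation with the other stitched series, channel by channel.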